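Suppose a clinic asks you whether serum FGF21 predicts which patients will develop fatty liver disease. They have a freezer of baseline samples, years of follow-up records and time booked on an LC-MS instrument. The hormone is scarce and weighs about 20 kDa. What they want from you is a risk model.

Every value entering that model comes from whatever hormone survives albumin removal. If you precipitate with acetonitrile, your diluent governs that survival. Salt brings small proteins down alongside albumin, so habitual dilution in buffer could leave you modelling losses. Use one volume of serum, one of water and three of acetonitrile, then spin and keep the supernatant. That makes 60%, which clears albumin better than 50% and partly unfolds proteins without urea. FGF21 retention is not guaranteed, so verify sensitivity and recovery with intact spiked hormone before fitting anything.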